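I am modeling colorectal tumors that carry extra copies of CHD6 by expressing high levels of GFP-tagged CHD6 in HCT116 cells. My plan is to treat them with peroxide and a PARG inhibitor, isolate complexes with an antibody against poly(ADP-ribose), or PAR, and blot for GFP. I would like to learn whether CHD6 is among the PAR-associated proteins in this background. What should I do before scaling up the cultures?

Find out whether your cells will contain enough PAR to isolate. CHD6 overexpression lowers peroxide-induced PAR in HEK293 and A549 cells, even with its breakdown by PARG blocked. If HCT116 cells do likewise, CHD6 could be missing from your isolate simply because there was little polymer to pull on.

Give CHD6-GFP and GFP-only cultures 5 µM PARG inhibitor for an hour, with or without 1 mM peroxide in the medium. Blot total lysates for PAR, GFP and a loading control, and make sure the GFP-only cells respond. If expression is patchy, use PAR staining and count only green cells.

Should the CHD6 cells fall well short, load streptavidin-agarose with biotin-PAR, quench with biotin and wash. Rotate 5 µL of packed beads for two hours at 4 °C with 2 mg of NETN extract containing protease inhibitors and 5 µM PARG inhibitor. Wash and probe for GFP, including biotin-only beads, GFP alone and CHD4 as a known binder. That measures association with the polymer you added.

Scale up the antibody isolation if the two cultures induce PAR similarly, and switch to the beads if yours makes much less.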